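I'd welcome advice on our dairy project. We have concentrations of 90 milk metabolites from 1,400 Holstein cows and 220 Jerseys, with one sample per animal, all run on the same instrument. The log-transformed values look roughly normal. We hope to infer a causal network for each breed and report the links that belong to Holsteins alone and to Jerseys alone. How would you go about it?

Most people would fit one graph per breed and list the mismatches. That mislabels weak common links as Holstein-specific, because 220 Jerseys often cannot reveal them. The next instinct, trimming the Holsteins to 220 throughout, usually hurts the Holstein list by erasing true links too. I would prepare three sets of fits instead.

1. Repeatedly sample 220 Jerseys with replacement. Call the proportion of graphs containing a given link J.
2. Repeatedly sample 1,400 Holsteins with replacement to obtain H.
3. Repeatedly sample 220 Holsteins without replacement to obtain M.

Sort by H − J for Holstein-only links, which makes full use of your larger herd. Sort by J − M for Jersey-only links. Trimming is useful there because it tends to shrink what you subtract and leaves the Jersey evidence intact. Expect a similar or better AUROC than with J − H, although the latter may offer better precision.

Before reporting, simulate two herds of these sizes with known network differences, compare the options, and pick each threshold by maximizing F1.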